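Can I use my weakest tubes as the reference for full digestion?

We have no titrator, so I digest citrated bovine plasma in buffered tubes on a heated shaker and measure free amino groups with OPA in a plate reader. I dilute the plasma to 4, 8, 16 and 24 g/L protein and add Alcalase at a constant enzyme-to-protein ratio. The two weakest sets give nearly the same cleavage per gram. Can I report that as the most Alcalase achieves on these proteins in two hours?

Best answer: Not yet. Small solutes in citrated plasma can lower measured hydrolysis by about a third even in dilute tubes. Your dilutions all carry the same amount of those solutes per unit of enzyme, which may be why two sets can agree while both are low. A plate reader cannot recover cleavage that never happened.

Keep some plasma untreated, and dialyse the rest cold against distilled water in tubing with a cutoff near 14 kDa. Change the water until its conductivity stays near that of fresh water, about 1 µS/cm. Measure protein again, since dialysis changes its concentration, and base your dilutions and enzyme doses on the new value.

Then digest both preparations at 4 and 24 g/L in the same buffer, checking that the pH holds. Subtract each preparation's own time-zero OPA reading, because dialysis also removes free amino acids. The gap shows the effect of dialysis, and the dialysed tubes are your reference for the proteins themselves. The evidence comes from one plasma source, so your gap may differ.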